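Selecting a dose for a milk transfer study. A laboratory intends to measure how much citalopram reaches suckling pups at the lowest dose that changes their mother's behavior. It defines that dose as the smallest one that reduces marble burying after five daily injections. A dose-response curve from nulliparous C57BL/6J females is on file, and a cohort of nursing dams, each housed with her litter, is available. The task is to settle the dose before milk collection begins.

The natural first step is to take the lowest effective dose on file and confirm it in dams beside their litters. Both choices can push the dose too high and so overstate pup exposure. Nulliparous females may not respond to a regimen that works in dams. Dams with pups bury only about one of 20 marbles, in home or novel cages, so every dose appears inactive.

Build the curve in separated dams instead. Test on postpartum day 10 with litters of six. Keep the pups warm and out of hearing in another room, acclimate the dam for 30 minutes on 5 cm of sawdust, and offer 20 marbles for 20 minutes. Count those at least two-thirds covered. Include vehicle and doses around 5 mg/kg/day intraperitoneally for five days, ending 30 minutes before testing. This regimen can return burying almost to the pups-present level, although the supporting evidence is limited.

Confirm that vehicle dams bury well above that level. Then select the lowest dose that reduces burying during separation without impairing rotarod performance or activity relative to vehicle dams.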